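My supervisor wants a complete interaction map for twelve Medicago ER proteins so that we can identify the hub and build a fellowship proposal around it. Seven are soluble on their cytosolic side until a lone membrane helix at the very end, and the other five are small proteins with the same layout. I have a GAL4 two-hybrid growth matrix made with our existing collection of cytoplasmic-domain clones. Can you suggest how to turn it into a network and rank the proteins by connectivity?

Hold off on ranking, because your matrix may lack every connection that depends on a tail anchor. That region can mediate binding or orient the partners, so your true hub could appear isolated.

Generate the main matrix afresh using whole proteins, native stops included, with the GAL4 moiety at the amino end. Membrane attachment is compatible with selective signals in this assay. Test both bait and prey directions under histidine and adenine selection. On the same plates, include combinations with one or both proteins cut just ahead of the helix, and confirm that those versions accumulate.

Draw an edge when a pair grows and both members are negative against empty vector and an unrelated tail-anchored ER protein. Without that last control, the stickiest helix could become your hub. Label edges lost on deletion as anchor-dependent, and leave blank pairs as unknown. Then count partners per protein.

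This strategy has been examined in few proteins, so validate the leading candidate's edges in plants through co-localization and reciprocal co-immunoprecipitation before writing the proposal.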